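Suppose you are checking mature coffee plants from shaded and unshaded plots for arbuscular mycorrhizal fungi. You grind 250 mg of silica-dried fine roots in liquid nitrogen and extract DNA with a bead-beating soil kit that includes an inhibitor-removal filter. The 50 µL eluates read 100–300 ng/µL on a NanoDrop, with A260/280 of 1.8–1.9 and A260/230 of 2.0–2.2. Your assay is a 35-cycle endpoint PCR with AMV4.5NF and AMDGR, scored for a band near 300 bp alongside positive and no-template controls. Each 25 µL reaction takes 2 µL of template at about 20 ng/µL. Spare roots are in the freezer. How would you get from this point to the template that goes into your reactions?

Let us begin with what is in the tubes. You have 100 to 300 ng/µL and want about 20, so each extract needs a fivefold to fifteenfold dilution anyway. The question is whether anything should happen before that.

Mature coffee roots contain phenolics and polysaccharides that can inhibit a polymerase. That matters because an inhibited reaction looks like an uncolonised root, and shade might alter root chemistry. However, your kit has already included an inhibitor-removal step, and both absorbance ratios are good. Those ratios cannot exclude every inhibitor, but they give no sign of heavy carryover. After dilution, adding 2 µL to a 25 µL reaction leaves the original eluate diluted roughly sixtyfold to nearly two hundredfold. Another cleanup would cost DNA and time to address a problem for which you have no evidence.

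Might the NanoDrop overstate the DNA by counting RNA? It might, but an endpoint reaction tolerates a fairly broad range of input, and you are scoring presence. Even a severalfold overestimate should leave enough template. Most of that DNA will be coffee, but the fungal ribosomal target occurs in multiple copies, and 35 cycles should reveal ordinary colonisation from a nominal 40 ng. That also argues against diluting much further by default, since you could lose lightly colonised samples.

Could grinding and bead beating have broken the DNA too much? A target near 300 bp is short enough to survive ordinary shearing. Nothing here calls for extracting the spare roots. These primers can amplify some other fungi, so a band is presumptive evidence, but further purification would not change that.

I would dilute an aliquot of each eluate to 20 ng/µL in nuclease-free water and use 2 µL directly, with your planned controls. For example, 5 µL of a 200 ng/µL extract takes 45 µL of water. As the one extra check, repeat any negative with a small spike of positive-control DNA before scoring it, because a separate positive tube cannot reveal inhibition in that sample. I am quite confident that simple dilution will be enough.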